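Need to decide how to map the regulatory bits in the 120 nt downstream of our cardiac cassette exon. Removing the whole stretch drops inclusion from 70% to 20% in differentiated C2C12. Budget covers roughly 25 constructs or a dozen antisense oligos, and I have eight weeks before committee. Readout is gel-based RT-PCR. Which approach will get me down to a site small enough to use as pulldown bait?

I'd use the constructs for a two-round substitution scan. That should reach 5 to 10 nt, whereas a dozen oligos would typically leave you with about 20.

- In weeks 1 to 4, test twelve constructs replacing consecutive blocks of about 10 nt, keeping the length constant. Spare the first six intronic bases, and if your original deletion touched them, check that it didn't simply weaken the donor.
- In weeks 5 to 7, make about eight 3 to 4 nt mutations across the best blocks. Use the remaining five constructs for combinations and a second, different replacement of each hit, since replacements can create sites of their own.
- Keep week 8 for repeats, and order 20 to 30 nt biotinylated RNA baits, with the inactive mutant as your control.

Before ordering, look for conserved RBFOX, MBNL, CELF and QKI motifs. Repeated sites can cover for each other, so mutate those together in round one. Check your replacements and their junctions for intronic motifs too, since a published "neutral" sequence may have been screened only for exonic ones. If no single block matters, spend round two on 30 to 40 nt replacements.

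Transfect myoblasts, differentiate for a fixed four to five days, and run triplicates with wild type and the full deletion every time, because differentiation itself shifts inclusion.

Oligos are the better choice if cloning is slow or you need evidence at the endogenous gene. In that case, tile 18 to 20-mer steric blockers at 10 nt steps.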